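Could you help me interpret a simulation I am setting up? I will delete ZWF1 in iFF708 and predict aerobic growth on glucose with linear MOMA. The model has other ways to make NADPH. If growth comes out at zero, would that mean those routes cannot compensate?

No. In this model, merely rescaling reactions can switch linear MOMA's lethality calls, because it changes their weights in the summed flux differences.

Multiply the coefficients of a few competing NADPH reactions by different factors, such as 0.1, 10 and 100, dividing their bounds and reference fluxes by the same numbers. Rerun and compare growth ranges at the optimum. A shift exposes dependence on notation.

For a scale-independent prediction, minimize the summed absolute changes from wild type in each intracellular metabolite's turnover, meaning its total production rate. Run the check before interpreting the zero.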